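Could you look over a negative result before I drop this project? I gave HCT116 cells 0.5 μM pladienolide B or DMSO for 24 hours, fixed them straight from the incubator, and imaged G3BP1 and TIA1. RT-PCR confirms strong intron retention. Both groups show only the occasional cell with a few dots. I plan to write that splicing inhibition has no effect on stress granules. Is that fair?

Not yet, because resting cells have almost no granules to lose. Repeat both treatments with and without 0.25 mM arsenite during the final 30 minutes, and score positive cells. Expect granules in nearly all challenged controls but few after prolonged pladienolide B. Try several pretreatment times, since few cell lines have been examined.

Any dots seen without arsenite need identifying, as G3BP1 and TIA1 also mark other bodies. Call them "stress-like" until you have weighed eIF3b, eIF4B and RPS6 enrichment together with sensitivity to cycloheximide and ISRIB.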